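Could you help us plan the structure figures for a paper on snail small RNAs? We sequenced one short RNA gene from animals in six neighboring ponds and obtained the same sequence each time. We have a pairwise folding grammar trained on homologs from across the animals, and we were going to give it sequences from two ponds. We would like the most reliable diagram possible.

Matching sequences like yours usually arise because neighboring populations share recent ancestors, leaving little time for substitutions in either stems or loops. A grammar trained on distant relatives can mistake that uniformity for support for pairing. Your diagram would probably recover no more true pairs than single-sequence folding, with precision some five to ten points worse.

Find another species' homolog at 55–80% identity and use it as the partner. Otherwise, draw the single-sequence prediction. This bias has had little testing, so compare solo and duplicate folds of known tRNAs in your software.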